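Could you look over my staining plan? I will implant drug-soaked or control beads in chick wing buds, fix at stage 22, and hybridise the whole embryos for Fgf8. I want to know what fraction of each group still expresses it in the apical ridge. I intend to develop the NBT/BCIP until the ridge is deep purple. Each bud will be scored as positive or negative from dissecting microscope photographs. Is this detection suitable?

Yes, use NBT/BCIP and let it go dark.

Heavy Fgf8 staining causes trouble when wing buds are scanned by optical projection tomography and warped onto a reference. The mapped signal then extends from the ridge into the mesenchyme and falsely overlaps the genes expressed there. That sort of work calls for fluorescent tyramide, with sections to settle coexpression. Your scores come straight from photographs, however. Deciding whether a known ridge marker is present takes neither registration nor an exact boundary.

1. Fix and hybridise both groups together, using the same batch of probe.
2. Develop them for the same time, stopping when the control ridges are strong and the background is still pale.
3. Photograph each bud under the same lighting, with views that show the whole rim.
4. Code the images so that the scorer cannot tell the treatment, and record ridge signal as present or absent.

For each group, divide the number of positive buds by the number scored, and report that fraction with the counts.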